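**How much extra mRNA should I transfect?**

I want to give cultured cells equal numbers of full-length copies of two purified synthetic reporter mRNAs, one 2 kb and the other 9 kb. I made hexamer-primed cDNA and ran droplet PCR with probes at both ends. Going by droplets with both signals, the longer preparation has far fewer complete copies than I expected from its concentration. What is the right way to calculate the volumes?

The natural move is to scale each dose by those counts, but that could give twice the intended amount of long RNA, or more. Hexamers copy an intact molecule into separate pieces. Oligo(dT) can also lose the connection through early stops.

Remeasure both stocks by one-step RT-ddPCR, which encloses RNA in droplets before copying it. With two regions, this can approach electrophoresis even near 9 kb.

Keep positive droplets below 20%. Calculate linked copies per droplet as ln[z/(x × y)], where x and y are the fractions negative for each assay and z is the fraction negative for both. Divide by droplet volume and multiply by the total dilution. Your transfection volume is the desired copy number divided by that concentration.

Before dosing, test similarly sized RNAs of known integrity. Both workflows can undercount, and results vary between labs without a known explanation.

If you later count overlapping cellular transcripts, use bulk SuperScript IV cDNA from one gene-specific 3′ primer, which can stay continuous for nearly 3 kb.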